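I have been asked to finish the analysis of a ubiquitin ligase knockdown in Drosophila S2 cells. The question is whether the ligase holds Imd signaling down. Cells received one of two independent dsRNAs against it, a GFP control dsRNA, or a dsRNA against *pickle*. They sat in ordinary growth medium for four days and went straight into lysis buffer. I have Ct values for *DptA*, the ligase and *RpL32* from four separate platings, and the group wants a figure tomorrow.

Will Diptericin do for this? I would distrust it in flies six hours after a heavy *Providencia rettgeri* injection, where it can miss a lost negative regulator that *Attacin D* reveals, perhaps because it has no room to rise. I would also worry about a stimulus that engages Toll. Which transcripts receive both inputs varies with the challenge, and shared input can conceal a repressor of Relish-only transcription.

These cells, though, went from plain medium to lysis. Nothing was added to drive either pathway, so *DptA* should be far from full induction and free to rise a long way. The existing data suit the question.

I will verify the knockdown, subtract the *RpL32* Ct from the *DptA* Ct, subtract the matching GFP control's ΔCt, and plot 2^(−ΔΔCt) for each plating. Labs have had mixed results with these readouts, so I will check that the *pickle* wells show an increase in our cells. If both ligase dsRNAs raise *DptA*, I will report evidence that the ligase restrains basal Imd activity. No new primers are needed.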